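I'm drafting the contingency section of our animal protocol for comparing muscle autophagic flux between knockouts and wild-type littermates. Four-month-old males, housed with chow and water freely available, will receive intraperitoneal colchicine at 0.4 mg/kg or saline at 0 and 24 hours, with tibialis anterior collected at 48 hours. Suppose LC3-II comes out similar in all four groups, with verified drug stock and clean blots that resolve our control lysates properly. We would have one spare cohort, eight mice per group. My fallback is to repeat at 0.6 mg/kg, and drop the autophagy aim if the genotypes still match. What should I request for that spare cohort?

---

If colchicine fails to raise LC3-II even in wild types, I have no measurable flux to compare, so matching genotypes would say little about the knockout. I need to find where the expected accumulation disappeared.

The stock is verified, and an occasional injection into gut or fat would not flatten whole groups. Two days at 0.4 mg/kg is an established regimen for mouse muscle. Insufficient exposure remains possible, but colchicine has a narrow safety margin, and 0.6 mg/kg could add diarrhoea and reduced feeding, which would themselves disturb autophagy.

Once in muscle, the drug can only trap autophagosomes that are being made. With chow always available, insulin and amino acids restrain their formation, so the increment may be small relative to variation between mice. A stronger block would do little about that, and a knockout defective in induction could look normal at either dose.

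Then the LC3-II has to reach the gel. It is membrane bound, and mild extraction can leave some in the discarded myofibrillar pellet. Good control lysates validate the blot but not that extraction, which can be checked without new animals.

Low flux in fed muscle is my leading explanation, though with only moderate confidence. I would request the spare cohort for the same four groups of eight at 0.4 mg/kg or saline, with food withdrawn for the final 24 hours, water available, and defined weight loss and humane endpoints. Before using it, I would extract leftover muscle directly in SDS buffer to exclude loss into the pellet. I would also make a clear colchicine response in fasted wild types the condition for interpreting the genotype comparison. Dropping the aim is reasonable only if that response appears and the knockouts show a similar increment.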